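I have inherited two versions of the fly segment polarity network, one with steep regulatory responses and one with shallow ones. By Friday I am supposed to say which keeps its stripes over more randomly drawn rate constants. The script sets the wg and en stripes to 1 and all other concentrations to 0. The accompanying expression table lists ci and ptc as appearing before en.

Those zeros bother me. While the repressor CN builds up, WG could flip the wrong cells to en, costing me perhaps most of my successes. The embryo already has CN by then.

For each draw, I'll root-find the one-cell steady state of ci, CI, CN, ptc and PTC without EN or HH. Those levels go everywhere except the en cells, where the five stay at zero. One shared background won't do, because each draw implies its own. My two versions may suffer unequally, so I'll score both from both starts.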